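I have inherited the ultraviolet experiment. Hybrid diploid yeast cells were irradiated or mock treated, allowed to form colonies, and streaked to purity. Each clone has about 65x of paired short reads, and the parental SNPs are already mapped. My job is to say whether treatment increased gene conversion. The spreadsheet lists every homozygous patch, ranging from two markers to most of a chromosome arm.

Each row exists because software judged, from a pile of reads, that one allele was absent. Nearby SNPs sit on the same reads, so one alignment problem can make two or three look homozygous together. Good coverage, unique mapping and indel realignment do not rule that out. If I simply total the rows, I may be comparing miscalls between treatments.

I'll keep markers heterozygous in the starting strain and callable throughout, check depth for deletions, and demand ten consecutive same-parent SNPs before merging anything. Smaller patches stay out of the comparison unless independently verified.

Ten has only thin support, so I need tetrads from several of these clones, with all four spores sequenced. A real patch will segregate 4:0, while 2:2 or the odd 3:1 contradicts it. I'll calculate the contradicted fraction for each marker count and take the lowest cutoff that leaves no contradictions, using it for both groups.

That will sacrifice some real short conversions, so I'll also show how the treatment difference moves with the cutoff.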